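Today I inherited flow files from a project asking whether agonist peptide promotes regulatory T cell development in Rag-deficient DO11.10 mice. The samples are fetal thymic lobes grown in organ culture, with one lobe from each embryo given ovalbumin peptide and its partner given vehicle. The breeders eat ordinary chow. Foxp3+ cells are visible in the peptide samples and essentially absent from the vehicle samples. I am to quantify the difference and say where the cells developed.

A rushed claim of thymic origin could be wrong if these were intestinal cells. Ovalbumin-naive mice of this strain can carry a larger Treg fraction in the gut than wild type, with virtually none in the thymus and few in the spleen. That partly diet-dependent population even mimics thymic Tregs in Helios, Neuropilin-1 and DNA demethylation. Experience is mixed across facilities, so for gut work I would measure it myself in each tissue and on each diet.

But my samples are isolated fetal thymuses. No intestine was connected to them during culture, and the vehicle lobes already provide the right baseline. The straightforward interpretation holds.

I will gate live CD4 single-positive thymocytes bearing the transgenic receptor, obtain the Foxp3+ percentage and number per lobe, and compare partners in a paired analysis. Numbers matter because agonist can also delete thymocytes. If both measures rise, I will report that peptide promoted Treg development within the thymus. No additional diet groups are needed.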